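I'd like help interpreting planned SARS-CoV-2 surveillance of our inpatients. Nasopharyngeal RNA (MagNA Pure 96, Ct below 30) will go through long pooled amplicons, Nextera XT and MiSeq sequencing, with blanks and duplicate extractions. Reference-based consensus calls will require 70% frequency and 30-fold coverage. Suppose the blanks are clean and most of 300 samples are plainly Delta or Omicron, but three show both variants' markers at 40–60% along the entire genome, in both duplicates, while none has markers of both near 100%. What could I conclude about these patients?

Consider what the viral RNA goes through. It leaves the nasopharynx in virions and cells, waits in transport medium, and is then lysed, copied and amplified. It may degrade while waiting, but it does not meaningfully replicate, and damage cannot create another lineage's markers. Both sets of templates must have come from the patient or joined along the way.

The main alternative is therefore contamination. Stray amplicons or a splash during extraction would rarely reproduce a balanced, genome-wide mixture in two extractions while leaving blanks clean. Mixing in the original tube would survive both controls, but it would have to supply about as much virus as the swab itself. At Ct below 30, that takes a substantial transfer or a droplet from a much stronger specimen. It is unlikely, though worth checking for any sample near your cutoff.

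The RNA could also have recombined, either inside a doubly infected cell or through template switching during amplification. However, a single dominant recombinant would give nearly pure Delta markers in one stretch and nearly pure Omicron markers in another. Intermediate frequencies throughout indicate two populations, and PCR chimeras themselves require both templates to be present already.

These three patients most likely had Delta and Omicron co-infections, with roughly comparable amounts of each RNA when swabbed. There is no evidence of a dominant recombinant in the sequenced set, although minor recombinants remain possible, and the data do not show infection order or whether both viruses were still viable. Report the three from their allele frequencies, since the 70% rule will leave the distinguishing sites ambiguous in the consensus. A fresh swab and a look at specimens handled alongside them would strengthen the finding. Treat the roughly 1% as the frequency of balanced co-infections, because more lopsided mixtures would receive an ordinary single-lineage consensus.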